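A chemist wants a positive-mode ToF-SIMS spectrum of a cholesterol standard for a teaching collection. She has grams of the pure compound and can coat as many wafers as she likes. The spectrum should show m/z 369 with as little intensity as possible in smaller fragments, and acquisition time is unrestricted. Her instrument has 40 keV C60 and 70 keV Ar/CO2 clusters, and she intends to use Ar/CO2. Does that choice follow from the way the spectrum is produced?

It does, as the following steps show.

1. Count the impacts. A dose D, in ions per square centimetre, delivered over an area A gives D × A impacts.

2. Convert impacts into signal. Let Y be the number of m/z 369 ions detected per impact. At low dose, where nearly every impact meets undamaged material, the peak contains N = D × A × Y counts.

3. Do the same for the smaller fragments. If their combined yield per impact is Z, they contribute F = D × A × Z counts.

4. Form a measure of fragmentation. Dividing gives F/N = Z/Y. Dose and area cancel, leaving a ratio that describes how clean the spectrum is.

5. Separate cleanliness from sensitivity. A small Z/Y does not require a large Y, so a beam can give a cleaner spectrum and a weaker peak. This causes trouble in low-dose, positive-mode imaging of dried mouse brain on the J105. There, 70 keV Ar/CO2 produces less m/z 369 than 40 keV C60, and cerebellar grey matter appears almost devoid of cholesterol. Each pixel has a fixed area, so a poor yield makes it dark. Anyone needing grey matter should start with water clusters.

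6. Identify the quantity that matters here. The chemist wants the smallest Z/Y, and Ar/CO2 does fragment cholesterol less than C60. She has no faint tissue region to detect.

7. Make sure the counts can be collected. By step 2, a desired count N needs an area A = N/(D × Y). With plenty of standard and time, she can sum spectra from more fresh film, which raises N without changing the ratio in step 4.

She should go ahead with Ar/CO2, acquire at low dose, and add fresh areas until the peaks are well defined.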